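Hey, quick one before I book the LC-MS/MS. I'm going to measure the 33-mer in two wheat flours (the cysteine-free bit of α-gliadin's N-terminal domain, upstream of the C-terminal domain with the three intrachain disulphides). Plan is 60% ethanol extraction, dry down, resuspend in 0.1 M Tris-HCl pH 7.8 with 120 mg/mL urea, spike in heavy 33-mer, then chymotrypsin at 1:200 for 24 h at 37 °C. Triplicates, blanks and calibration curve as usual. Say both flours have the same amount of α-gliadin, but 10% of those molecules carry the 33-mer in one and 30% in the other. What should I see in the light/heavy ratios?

The main difference I see between light and heavy is that the light peptide must be extracted and cut out of a protein, while the heavy arrives free. The spike corrects for later losses and ion suppression, but not for release.

Could the intact disulphides hold release back? They constrain the C-terminal domain, whereas the 33-mer lies in a flexible, cysteine-free region. With 2 M urea and 24 hours of digestion, its flanking sites should be accessible, and its prolines protect it from most internal cleavage. To distort the comparison, release would also have to differ appreciably between flours. Both present essentially the same local sequence and the same α-gliadin load, so any modest shortfall should cancel, as should extraction losses for comparable flours.

I also wonder about carbamylation, since the heavy peptide's N-terminus meets warm urea from the start, while the light one's is exposed only after cleavage. That wouldn't cancel perfectly within a sample. However, there are no lysines, Tris scavenges some cyanate, and the small remaining bias should be shared by both flours.

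With equal flour masses and equal spikes, I'd expect the 30% flour to give about three times the light/heavy ratio of the 10% flour. The absolute values depend on your spike, so if the first reads 0.5, the second should read about 1.5. I'd book the run without adding a reduction step.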